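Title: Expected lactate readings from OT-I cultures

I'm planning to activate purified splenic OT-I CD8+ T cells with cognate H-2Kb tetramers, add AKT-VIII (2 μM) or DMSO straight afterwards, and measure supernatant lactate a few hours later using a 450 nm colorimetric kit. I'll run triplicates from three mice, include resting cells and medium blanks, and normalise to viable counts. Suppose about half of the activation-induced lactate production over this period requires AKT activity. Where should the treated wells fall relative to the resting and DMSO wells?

Start with the glucose inside the cells. Tetramer stimulation rapidly increases its conversion to lactate, and your supposition makes half of that increase dependent on AKT. Any pyruvate diverted into mitochondria or alanine is already accounted for in that figure. The question is whether the drug removes the whole AKT contribution. At 2 μM, AKT-VIII is well above its biochemical IC50 values for AKT1 and AKT2 and within its usual cellular range. It should act within minutes, a small part of your incubation. Even if it removed only 80% of the AKT-dependent output, you would retain 60% of the induced signal instead of 50%. Hiding the effect would take near-total failure, which is unlikely.

Next, the lactate leaves through monocarboxylate transporters. Some stays inside, but the cells occupy a tiny fraction of the culture volume, and little exported lactate will be consumed in a few hours. In the medium it joins lactate from any serum, roughly 1 to 2 mM with 10% ordinary serum. That background subtracts out equally from all groups, although it can exceed the cells' contribution and cost you precision, so dense cultures or dialysed serum help.

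Finally, the kit oxidises lactate and uses the resulting NADH to generate colour. Dehydrogenase from serum or damaged cells can interfere, but should be similar across these short cultures and is removed by routine deproteinisation. The diluted inhibitor is far too scarce to add meaningful absorbance. None of these steps should selectively lose or add much signal in the treated wells.

You should therefore expect the treated wells about halfway between resting and activated DMSO wells, after blank subtraction and normalisation. If resting cells give 1 unit and DMSO cells give 5, treated cells should give about 3. It is the increase above resting that halves, so the treated reading will remain above half the DMSO value.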